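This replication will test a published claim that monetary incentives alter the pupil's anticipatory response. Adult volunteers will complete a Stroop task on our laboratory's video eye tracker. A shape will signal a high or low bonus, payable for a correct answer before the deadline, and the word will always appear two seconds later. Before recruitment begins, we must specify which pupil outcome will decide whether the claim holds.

The deciding outcome will be the slope of pupil diameter from −700 to +300 ms around word onset. With this timing and payment rule, high bonuses steepen dilation, whereas pre-target size referenced to the period before the cue shows no difference. Judging by that conventional measure could make a real effect look like a failed replication.

We will equate the shapes for brightness and distribute ink colours equally across bonuses. After handling blinks, we will average trials by volunteer and bonus, fit a least-squares line to each average, and compare high with low in a paired test.

Two supporting analyses will address timing. First, we will repeat the fit using only samples up to onset. Persistence will show that the effect precedes the word; otherwise, we will recheck target matching before interpreting it as preparatory. Second, we will measure size over the first 50 ms against the preceding 500 ms. This also detects the incentive effect, so we will claim no special status for rate itself.

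We will declare replication if high-bonus slopes are reliably steeper.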